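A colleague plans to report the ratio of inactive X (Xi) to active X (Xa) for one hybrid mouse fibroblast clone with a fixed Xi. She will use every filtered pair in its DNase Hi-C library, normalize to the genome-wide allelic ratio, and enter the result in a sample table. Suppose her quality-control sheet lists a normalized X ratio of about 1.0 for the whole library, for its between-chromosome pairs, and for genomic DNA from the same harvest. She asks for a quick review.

The plan is sound for this library. The usual worry with DNase Hi-C in such fibroblasts is that pairs within a chromosome swell the Xi count, typically by 10–20%. When that happens, the whole-library ratio stands above both the between-chromosome ratio and the DNA ratio, and it can be mistaken for a gain in some of the cells. The estimate must then come from between-chromosome pairs.

Her sheet shows no such gap. All three values agree, and one comes from DNA of the same harvest, which involves no proximity ligation. There is no appreciable inflation to remove, and dropping the within-chromosome pairs would give her the same answer from fewer reads. She can proceed as follows.

1. She should keep primary alignments with a mapping quality of 30 or higher and discard duplicate pairs.
2. She should take all allele-assigned pairs and total their read ends for each chromosome and parent.
3. With I standing for the parent that supplied the Xi and A for the parent that supplied the Xa, she should calculate Xi/Xa = [I(X)/A(X)] / [I(genome)/A(genome)].
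4. She should scan the allelic ratios of the individual autosomes, as in any such analysis, since a gained or lost autosome can displace the genome-wide baseline.
5. She should record that the value comes from all pairs and cite the two matching values from her sheet, so that a reader can see its support.

The entry should describe a ratio, because two copies of each X would give the same figure as one of each. She would need a karyotype or X-paint FISH to state absolute numbers, but her table asks only for relative abundance.

I would approve the plan as written. She should use the all-pairs value and list the clone as having balanced Xi and Xa copies.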